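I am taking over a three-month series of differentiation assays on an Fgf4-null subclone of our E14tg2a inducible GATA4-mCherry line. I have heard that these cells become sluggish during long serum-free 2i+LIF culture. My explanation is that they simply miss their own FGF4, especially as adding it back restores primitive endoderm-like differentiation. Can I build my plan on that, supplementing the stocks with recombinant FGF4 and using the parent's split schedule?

The differentiation rescue happens in inhibitor-free medium after a transcription factor pulse, whereas my stocks would sit in a MEK inhibitor that acts downstream of FGF4. That rescue does not tell me whether the protein supports growth in 2i+LIF.

The much slower proliferation is real bench experience, but my explanation is only a candidate. This subclone also went through extra editing and subcloning, which could be the cause instead. I can try FGF4 in a spare well and count the cells, but I should not stake three months on it.

For the working stocks I will use fibronectin and N2B27 with 10% fetal bovine serum, 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF. That is known to be workable, if not known to be best. I will bank early and cap each split at the mutant's own ratio of cells harvested to cells seeded.

As serum may have lasting effects, my parental controls will get the same exposure. I will base the plan on serum and take both lines off it at least one day before every assay.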